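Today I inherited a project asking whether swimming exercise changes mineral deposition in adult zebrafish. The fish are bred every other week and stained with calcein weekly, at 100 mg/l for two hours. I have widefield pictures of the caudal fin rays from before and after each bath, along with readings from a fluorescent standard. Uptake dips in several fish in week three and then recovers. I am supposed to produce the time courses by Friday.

A dip and recovery in breeding adults makes me think of tubercles. On the lower jaw, their dead keratin caps bind up part of the calcein signal, vanish within a day when shed, and stain again 7–14 days later. Image subtraction cannot fix that, so those patches have to be excluded. I would be wary of male pectoral fins too, as they also bear tubercles.

But my pictures show the tail fin, which has none. Cap shedding cannot explain week three, and ordinary ray measurements will do.

I will trace the same ray segments at each visit, using the joints as landmarks, and take background beside the fin. For every picture I will subtract background from the ray mean and divide by the standard. Subtracting the prebath result from the postbath result gives weekly uptake.

After the routine check of focus, exposure and bath records, I will keep the dips as measured unless something was technically wrong. Then I will plot each fish and compare exercise groups with a repeated-measures model.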